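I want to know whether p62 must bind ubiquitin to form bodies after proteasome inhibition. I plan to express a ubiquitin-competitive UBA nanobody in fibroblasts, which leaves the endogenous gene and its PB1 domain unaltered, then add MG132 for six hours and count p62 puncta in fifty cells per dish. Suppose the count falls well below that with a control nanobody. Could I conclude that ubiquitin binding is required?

The argument depends on a blocker removing just one activity from a protein that also assembles with itself. But occupying one domain can affect assembly directed by another, and the blocker then removes two things at once. Your puncta draw on both ubiquitin binding and PB1 polymerization. If the nanobody impairs both, you would credit the whole decrease to ubiquitin, when loss of polymers might have been enough.

So that result alone wouldn't establish it. A ubiquitin-competitive UBA nanobody can break up p62 oligomers even though PB1 is intact, making the protein elute near a PB1 mutant. The evidence comes from one nanobody and the mechanism is unknown, so yours could go either way.

Test it on purified p62 with no ubiquitin present. Titrate it to an excess over subunits, with free nanobody well above its dissociation constant, and compare size-exclusion profiles with untreated p62 and K7A/D69A. Check on gels that anything lost from the void returns later at full length. In cells, repeat the counts with bafilomycin A1, since a persisting decrease would argue against faster clearance. If the oligomers survive, your interpretation is much stronger. If p62 shifts toward the mutant, this nanobody can't separate the two explanations, and you need a blocker or UBA mutation shown to leave oligomers intact.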